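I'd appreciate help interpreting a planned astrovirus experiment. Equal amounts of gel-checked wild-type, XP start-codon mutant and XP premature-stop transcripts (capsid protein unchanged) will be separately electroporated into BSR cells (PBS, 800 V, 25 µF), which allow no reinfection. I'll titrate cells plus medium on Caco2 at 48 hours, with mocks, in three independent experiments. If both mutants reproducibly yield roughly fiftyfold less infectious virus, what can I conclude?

Astrovirus genomic RNA is infectious once it reaches the cytoplasm, and because BSR cells allow no reinfection, your titre reflects a single round of production by the cells that took it up. Yield therefore depends partly on delivery, so could the mutants simply have electroporated less well? Separate pulses do vary, perhaps by roughly twofold, but these are equal amounts of intact transcripts differing by only a few bases, which will not affect entry. Chance variation would not produce a fiftyfold deficit in both mutants across three experiments.

You can conclude that XP is important for efficient production of infectious virus, although not absolutely required if the residual virus is still mutant. Two different ways of disrupting XP give the same defect with the capsid protein unchanged, which makes an incidental effect on an RNA element unlikely. Since you harvest cells and medium together, the result means less infectious virus overall, and cannot be explained just by finished particles staying inside cells. It leaves open which step XP assists, such as RNA replication, assembly or maturation.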